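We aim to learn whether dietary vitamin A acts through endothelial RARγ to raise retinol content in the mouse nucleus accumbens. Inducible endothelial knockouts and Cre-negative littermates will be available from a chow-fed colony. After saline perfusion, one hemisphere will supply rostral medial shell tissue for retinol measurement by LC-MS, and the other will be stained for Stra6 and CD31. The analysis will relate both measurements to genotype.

**Rationale.** The timing of deletion relative to vitamin A intake governs this analysis. On chow, shell vessels retain much of their Stra6 even five to seven weeks after RARγ deletion. When deletion precedes a week of refeeding in depleted mice, almost none appears. Similar retinol values in chow-fed genotypes would therefore be weak evidence against a role for the receptor.

**Pilot.** Stra6 is known to fall and recover on the schedule below, but tissue retinol may follow a different course. We will first check in wild-type mice that it drops measurably and rebounds within the week.

**Groups.** Newly mated dams will receive 0 IU/kg vitamin A from embryonic day 14, and pups will be weaned onto that diet. A 2,400 IU/kg diet will not be substituted, since it leaves Stra6 high. At 4 weeks, both genotypes will receive 2 mg tamoxifen intraperitoneally on three consecutive days. At 5 weeks, half of each genotype will move to 14,000 IU/kg, while the rest stay depleted. All will be collected at 6 weeks, with retinol samples protected from light.

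**Estimates.** The outcomes will be retinol per tissue mass and the percentage of CD31-positive length stained for Stra6. Strong staining will be scored separately because it carries most of the genotype difference. For each outcome, we will subtract the depleted mean from the refed mean and compare those gains between genotypes, accounting for litter.

**Residual staining.** Spare sections will receive Stra6 staining plus in situ hybridisation for the deleted exon, with Cre-negative vessels verifying the probe. Exon retention in stained knockout cells will prompt better deletion. Staining without the exon will be reported with its cause left open.

**Decision.** If retinol passes the pilot, its one-week gain will be the primary endpoint. Otherwise, we will restrict the receptor test to early Stra6 induction.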